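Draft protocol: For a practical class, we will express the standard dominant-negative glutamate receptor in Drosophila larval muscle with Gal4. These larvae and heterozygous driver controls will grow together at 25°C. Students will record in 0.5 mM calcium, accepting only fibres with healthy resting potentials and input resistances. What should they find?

Comments: Clumsy impalement can shrink potentials, but your acceptance criteria cover that.

Driven transgenes can be blamed for burdens that accompany their expression. Gal4 itself lowers quantal size and raises content, which your control already accounts for. Warm rearing is the other burden: at 30°C, larvae with this receptor fail to compensate. Yours grow at 25°C, where compensation is complete, so expect the textbook result and run the class as written.

1. Calculate each junction's quantal content as mean evoked amplitude divided by mean miniature amplitude.
2. Express quantal size and content relative to the driver control.
3. Expect reciprocal changes: if size halves, content should roughly double, leaving evoked potentials unchanged.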